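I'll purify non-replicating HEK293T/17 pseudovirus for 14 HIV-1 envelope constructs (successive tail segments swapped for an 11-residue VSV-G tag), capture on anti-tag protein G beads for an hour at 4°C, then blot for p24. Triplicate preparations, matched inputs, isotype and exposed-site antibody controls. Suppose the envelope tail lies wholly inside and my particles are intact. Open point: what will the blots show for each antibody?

Immunoprecipitation was developed for soluble proteins, usually in detergent, where the antibody can reach its epitope. Your particles have a membrane that IgG cannot cross, which is exactly what makes the assay informative. Since p24 is enclosed too, it comes down only when something on the outside is captured. Keep detergent out until elution.

Particle capture also relies on enough envelope being incorporated, and tail substitutions can reduce that even when p24 inputs match. A poorly incorporating construct would be negative wherever its tag lay, but your exposed-site antibody will reveal this if you run it for each construct.

The other thing to watch is eluted antibody light chain, which runs at about 25 kDa, beside p24. If your secondary recognises it, you could see a band in every capture lane, including the isotype. A directly labelled anti-p24 or an Fc-specific secondary avoids that.

You should see no p24, or only a faint trace matching the isotype control, with anti-tag for all 14 constructs. The isotype lanes should be blank or faint from nonspecific sticking. The exposed-site antibody should give a clear p24 band, varying with envelope incorporation and usually representing only part of the input. Input lanes should all be strong and similar.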